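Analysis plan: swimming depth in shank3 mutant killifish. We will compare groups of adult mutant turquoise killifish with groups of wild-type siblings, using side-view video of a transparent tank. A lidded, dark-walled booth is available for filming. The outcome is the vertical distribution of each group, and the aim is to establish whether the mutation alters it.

Rationale. In adult zebrafish, enclosure reduces or abolishes the bottom-dwelling of nrxn2 mutant shoals and reveals surface-dwelling in nrxn1 mutants. The mutants might be reacting differently to shelter and their surroundings, or they might have altered responses to light. Wild types show no evident change, so steady controls cannot validate a recording setting. Whether our gene, species and booth produce anything similar is a question the design must answer.

1. Settings. Both genotypes will be recorded exposed and enclosed, with the tank and water depth held constant. This takes priority over adding shoals in the booth, as replication cannot recover a phenotype that is absent there. The exposed tank will stand uncovered in mid-room under ceiling lights of about 400 lux, with a light panel 40 cm behind it. The booth will have black panels, a closed lid and constant overhead light.

2. Allocation. We will begin with four shoals of ten per genotype in each setting, using each shoal once. If fish must be reused, the order will be counterbalanced and the model will account for shoal identity.

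3. Recording. Five minutes of acclimatisation will precede ten minutes of filming from the side.

4. Scoring. Each shoal will contribute its mean proportion of fish in the top, middle and bottom thirds. Bottom occupancy alone could miss movement from midwater to the surface.

5. Estimation. With the shoal as the replicate, we will fit genotype, setting and their interaction for each zone. The change in the gap is (mutant − wild type) enclosed minus (mutant − wild type) exposed. Both gaps and their difference will be reported with 95% confidence intervals.

6. Interpretation. The smallest meaningful difference will be fixed before filming. Depth will be called normal only if the intervals exclude it in both settings.

Both settings will stay in the killifish protocol until we have ruled out a meaningful change in the gap.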